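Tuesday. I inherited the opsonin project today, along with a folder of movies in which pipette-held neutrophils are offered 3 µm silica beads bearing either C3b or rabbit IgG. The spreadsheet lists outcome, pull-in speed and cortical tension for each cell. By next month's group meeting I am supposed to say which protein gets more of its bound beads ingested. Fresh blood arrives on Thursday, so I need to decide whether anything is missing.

Neutrophils fed by pipette readily swallow even C3b beads, which they often leave outside in suspension. These movies therefore tell me how engulfment proceeds, but a tie wouldn't establish equal efficiency.

On Thursday I'll let cells and fluorescent beads mix freely, with coating densities matched and below saturation. After chilling, half of each tube gets a quencher that reaches only exposed beads. I'll divide quenched by unquenched mean fluorescence, using all neutrophils and subtracting background, to get S. Free beads give me the equivalent ratio r. Then I'll rank within each donor by the fraction inside, (S − r)/(1 − r).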